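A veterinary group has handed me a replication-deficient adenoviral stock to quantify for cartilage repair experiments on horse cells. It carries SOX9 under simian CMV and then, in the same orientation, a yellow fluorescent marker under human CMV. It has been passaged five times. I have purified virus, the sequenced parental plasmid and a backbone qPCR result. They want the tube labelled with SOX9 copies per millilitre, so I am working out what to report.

Copying the backbone count onto the label could overstate the SOX9 dose many times over. SOX9 lies between related promoters, and their modest identity of about 61% does not stop them recombining in growing adenovirus. A gene in that position can all but vanish in three passages, and this stock has had five. The shortened genomes would still register in the backbone assay and turn cells yellow.

I therefore need a SOX9 assay as well, with both assays run on virus and plasmid. The retained fraction is (SOX9/backbone in virus) divided by (SOX9/backbone in plasmid). Multiplying by the backbone concentration gives the figure they want, although it is only a ceiling on intact genomes. I will also compare viral and plasmid digests for a depleted SOX9 fragment.

Too little is known to predict the loss for this insert, so until I have measured it I will assume intact genomes may be scarce. If much is missing, I will advise rebuilding with human CMV and the unrelated EF1α promoter, with different polyadenylation signals.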